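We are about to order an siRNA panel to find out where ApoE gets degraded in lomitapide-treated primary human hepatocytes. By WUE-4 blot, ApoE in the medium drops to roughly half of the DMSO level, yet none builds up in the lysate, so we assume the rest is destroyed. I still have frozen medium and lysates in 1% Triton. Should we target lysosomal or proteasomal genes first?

First establish whether any ApoE is missing. Lomitapide inhibits MTP, which can make primary hepatocytes secrete more heavily sialylated ApoE. WUE-4 reads those forms poorly even on denaturing blots, so unchanged secretion could produce your pattern.

1. Thaw medium and lysate from both conditions and take two equal portions of each.
2. Give one broad-specificity neuraminidase and the other buffer alone. Start with an hour at 37°C, and add SDS only afterward, since it can inactivate the enzyme.
3. Blot the portions side by side at unsaturated exposures, including enzyme alone. Slow bands should merge into a faster one, and longer digestion should add nothing.
4. Sum the ApoE bands and calculate G = digested/mock for each sample.
5. Multiply the mock lomitapide/DMSO ratio by G(lomitapide)/G(DMSO).

If the gain in treated medium is twice the control gain, your apparent halving disappears, along with the reason for the screen. If a deficit remains, verify it by mass spectrometry of unglycosylated peptides. Then distinguish lower synthesis and greater reuptake from degradation before choosing genes.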